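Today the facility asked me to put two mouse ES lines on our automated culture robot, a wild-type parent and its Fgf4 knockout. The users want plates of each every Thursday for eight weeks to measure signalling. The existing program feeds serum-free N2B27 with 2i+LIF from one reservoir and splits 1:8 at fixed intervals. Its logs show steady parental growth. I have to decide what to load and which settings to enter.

This needs a second reservoir. Although the shared medium already blocks MEK, Fgf4 knockouts can become severely slow after extended culture in it without serum. The robot would go on splitting regardless. If they only doubled between 1:8 splits, each round would leave a quarter as many cells.

I'll give the knockout fibronectin-coated plates and 2i+LIF containing 10% fetal bovine serum from day one. The parental stock can stay on its current feed, with a serum-matched plate for close comparisons.

I also need a Wednesday wash that moves outgoing plates into serum-free 2i+LIF at least 24 hours before use. Otherwise the users would partly be measuring responses to serum.

The fixed ratio has to go too, as serum may not bring growth fully back. I'll have the program divide harvested by seeded cells and cap the dilution at that factor.

I know of no growth curves showing when the slowdown starts. I'll log cumulative doublings for all eight weeks and run spare knockout wells without serum to see for myself.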